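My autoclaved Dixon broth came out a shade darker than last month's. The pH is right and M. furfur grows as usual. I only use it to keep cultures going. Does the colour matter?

No, a shade darker doesn't matter for keeping cultures going. With the right pH and normal M. furfur growth, carry on using it.

The likely cause is a little extra browning as the malt sugars react with peptone in the autoclave, or a different lot of malt extract or ox bile. For a more consistent colour, autoclave similar volumes for 15 minutes at 121°C and take them out as soon as it is safe. I'd only remake a batch if it came out much darker and smelled burnt, or if growth slowed.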